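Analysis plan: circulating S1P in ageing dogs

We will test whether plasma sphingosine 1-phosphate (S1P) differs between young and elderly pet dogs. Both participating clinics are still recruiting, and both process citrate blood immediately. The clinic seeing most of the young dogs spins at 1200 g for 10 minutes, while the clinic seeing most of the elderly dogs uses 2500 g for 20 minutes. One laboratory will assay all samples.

Each clinic will first count residual platelets, since clearance varies unpredictably between laboratories. Only if both preparations are platelet-poor will we expect the 1200 g samples to read somewhat lower. Although spinning removes platelet S1P, prolonged hard spinning can add a little back, possibly from compressed erythrocytes, and could mimic an age effect. Human findings are mixed and may not apply to dogs. We will therefore split fresh canine draws between protocols, estimate exp(mean(ln(moderate/hard))) with its confidence interval, and multiply the hard-spin values by that factor before comparing ages.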